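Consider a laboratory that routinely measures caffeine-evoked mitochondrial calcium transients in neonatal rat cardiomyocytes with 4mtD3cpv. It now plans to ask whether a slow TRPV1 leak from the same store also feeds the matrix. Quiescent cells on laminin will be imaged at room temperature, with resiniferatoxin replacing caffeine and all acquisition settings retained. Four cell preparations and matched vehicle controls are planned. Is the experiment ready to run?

An assay established on a sudden, large event is being transferred to a drawn-out one. The height of a signal depends on how far delivery exceeds removal, so even a substantial amount, delivered slowly, may produce an excursion too shallow for the established assay to register.

Caffeine empties the store faster than its pumps can refill it. A leak gives those pumps time to recover much of the calcium, and the matrix may barely leave its resting level of roughly 0.1 µM. With a Kd of about 0.6 µM, 4mtD3cpv would remain mostly unbound. The laboratory could mistake its silence for an absence of transfer.

The plan needs a sensitivity pilot first. In the cardiac line H9c2, this leak escapes 4mtD3cpv even though ATP responses do not, whereas mito-R-GECO1 (Kd about 0.14 µM) detects it. Affinity is probably part of the reason, and primary myocytes may differ. Express mito-R-GECO1, and titrate resiniferatoxin against a store calcium sensor, going as high as 10 µM. Record a baseline and the first several minutes at 5-second intervals, since the H9c2 response reverses by 30 minutes. Check matrix pH in parallel, and finish with 1 µM ionomycin. If a rise exceeds vehicle and is not explained by alkalinization, use mito-R-GECO1 for all four preparations.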